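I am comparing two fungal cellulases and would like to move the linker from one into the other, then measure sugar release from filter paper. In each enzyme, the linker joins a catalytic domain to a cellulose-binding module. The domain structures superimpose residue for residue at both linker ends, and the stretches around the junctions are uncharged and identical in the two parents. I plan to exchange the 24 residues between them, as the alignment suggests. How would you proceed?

Use the cuts your alignment gives. An equal-length exchange can mislead when the linker borders a charged motif that differs in length between the parents, because a motif residue can travel with the linker unnoticed. Your junctions are uncharged, identical and structurally equivalent, so that cannot happen here.

Exchange the 24 residues, verify the construct, and produce it in the same host as both parents. Compare sugar release at equal enzyme concentrations, using independent preparations. One chimera is enough, and you can read a consistent difference from its recipient parent as an effect of the linker.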